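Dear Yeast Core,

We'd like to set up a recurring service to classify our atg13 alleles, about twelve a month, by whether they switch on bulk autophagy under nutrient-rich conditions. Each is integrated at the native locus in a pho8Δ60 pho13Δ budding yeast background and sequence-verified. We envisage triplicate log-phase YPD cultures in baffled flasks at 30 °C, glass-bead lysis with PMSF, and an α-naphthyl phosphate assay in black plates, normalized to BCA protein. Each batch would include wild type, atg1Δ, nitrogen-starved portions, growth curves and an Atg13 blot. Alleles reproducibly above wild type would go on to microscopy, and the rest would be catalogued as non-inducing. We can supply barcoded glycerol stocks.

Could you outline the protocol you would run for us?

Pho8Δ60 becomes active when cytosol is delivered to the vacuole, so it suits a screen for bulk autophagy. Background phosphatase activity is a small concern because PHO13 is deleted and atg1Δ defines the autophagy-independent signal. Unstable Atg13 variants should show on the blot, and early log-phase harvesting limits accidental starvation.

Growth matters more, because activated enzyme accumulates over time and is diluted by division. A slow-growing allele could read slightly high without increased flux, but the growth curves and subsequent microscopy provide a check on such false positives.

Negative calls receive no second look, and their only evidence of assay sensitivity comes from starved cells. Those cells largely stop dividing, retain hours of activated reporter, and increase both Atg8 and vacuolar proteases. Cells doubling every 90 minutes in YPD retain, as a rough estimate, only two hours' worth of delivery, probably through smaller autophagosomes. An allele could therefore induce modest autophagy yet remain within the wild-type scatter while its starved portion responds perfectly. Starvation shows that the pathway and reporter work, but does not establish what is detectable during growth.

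What would the record for such an allele show? It would list normal growth, intact Atg13, a strong starvation response and wild-type activity in YPD. That reads as a well-controlled negative, so a real inducer would be catalogued as non-inducing and never reach microscopy.

The reporter needs time to accumulate in cells that are fed but not dividing. Rapamycin would induce autophagy itself by inhibiting TORC1, whereas hydroxyurea stops division by stalling DNA replication.

We would run your protocol with one addition. Split each log-phase culture, including wild type and atg1Δ, at OD600 0.3, give one portion 200 mM hydroxyurea, and assay at four and eight hours. Provided treated wild type stays at baseline, alleles rising above it go to microscopy, and only those still flat after arrest are catalogued as non-inducing.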